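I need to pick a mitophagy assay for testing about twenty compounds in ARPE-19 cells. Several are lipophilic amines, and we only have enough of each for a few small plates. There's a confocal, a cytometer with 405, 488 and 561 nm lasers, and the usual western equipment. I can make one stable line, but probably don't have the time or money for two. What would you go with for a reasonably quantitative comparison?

I'd make a mito-SRAI line and read it by flow cytometry. Lipophilic amines often raise lysosomal pH, which makes the usual choice, mt-Keima, risky because its signal reverses when lysosomes are neutralized. SRAI reports loss of YPet relative to the lysosome-resistant TOLLES, so signal already generated survives pH changes and fixation. Check that your cytometer has a cyan filter on the 405 nm laser for TOLLES, while YPet works with the 488.

Transduce with lentivirus at low multiplicity and sort a moderately expressing pool. Use 48-well plates, or 96-well if compound is very tight, at consistent confluence. I'd start with 1, 3 and 10 µM for 24 hours, in three independent runs. Include vehicle and 1 mM deferiprone on every plate, since deferiprone works well in ARPE-19 without added Parkin. Collect 5,000 to 10,000 live singlets, using a far-red viability dye, and report the median TOLLES/YPet ratio and the percentage above a vehicle-set gate. Run treated parental cells once to catch fluorescent compounds.

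Any lysosomal reporter will still under-read if a compound blocks degradation. I'd therefore test each amine with deferiprone too, where a reduced response flags possible lysosomal inhibition, and check LysoTracker at the same dose. Without that, a negative is hard to interpret.

For the best few hits, confirm that the signal drops with 50 to 100 nM bafilomycin added alongside the compound, and with ULK1 inhibition or FIP200 knockdown. Then check on the confocal that TOLLES-only puncta sit in LAMP1-positive compartments, and blot for a couple of endogenous mitochondrial proteins, bearing in mind that modest mitophagy may barely change them.

If your filters don't suit SRAI, or you can get an existing ARPE-19 mito-QC line, mito-QC is a good alternative on the 488 and 561 nm lasers, though its GFP quenching is also pH-sensitive. A mitochondrial HaloTag processing reporter gives a quantitative gel readout, but I'd only prefer it for a handful of compounds.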